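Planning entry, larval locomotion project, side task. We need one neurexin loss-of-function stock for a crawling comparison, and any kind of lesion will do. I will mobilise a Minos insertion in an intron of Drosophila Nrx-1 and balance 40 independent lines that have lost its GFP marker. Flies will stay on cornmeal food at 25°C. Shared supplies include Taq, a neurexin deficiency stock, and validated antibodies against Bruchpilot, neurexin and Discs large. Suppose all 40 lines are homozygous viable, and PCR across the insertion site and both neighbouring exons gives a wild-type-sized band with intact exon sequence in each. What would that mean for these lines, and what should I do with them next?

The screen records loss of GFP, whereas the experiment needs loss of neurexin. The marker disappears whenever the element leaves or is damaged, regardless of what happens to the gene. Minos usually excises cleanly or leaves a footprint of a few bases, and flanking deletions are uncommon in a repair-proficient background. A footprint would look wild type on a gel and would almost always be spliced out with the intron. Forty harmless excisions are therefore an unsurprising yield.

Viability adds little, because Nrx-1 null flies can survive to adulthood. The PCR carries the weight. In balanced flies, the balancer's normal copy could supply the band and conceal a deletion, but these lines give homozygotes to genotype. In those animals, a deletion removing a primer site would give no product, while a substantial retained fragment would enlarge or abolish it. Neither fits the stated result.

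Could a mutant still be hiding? The entry says that any kind of lesion will do, which includes one that silences the gene without touching an exon. The PCR was suited to finding sizeable local deletions. It says nothing about regulatory sequence elsewhere in Nrx-1, and could overlook a few lost bases even within its own product. Functional neurexin has therefore not been demonstrated in any line.

Logic establishes that gap but cannot say whether real alleles fall into it. That they can has been observed experimentally: an apparently tidy Minos line may have no detectable protein. The basis is slender, and these forty might yield none. Still, a validated neurexin antibody is already in the shared supplies, and one round of staining would settle the matter more directly than further amplicons.

Treat the lines as unresolved, because calling them revertants risks discarding the stock you need. Screen homozygotes of all forty for neurexin protein against a wild-type control. Take forward any with reproducible loss, confirming failure to complement the deficiency before measuring crawling.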